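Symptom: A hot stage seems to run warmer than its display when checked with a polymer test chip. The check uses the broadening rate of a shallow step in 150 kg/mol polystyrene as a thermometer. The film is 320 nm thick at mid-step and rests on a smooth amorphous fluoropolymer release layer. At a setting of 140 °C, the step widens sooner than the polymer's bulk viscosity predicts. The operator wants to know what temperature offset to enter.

The usual conversion from rate to viscosity to temperature assumes that the melt sticks to its support, so sliding gets mistaken for extra heat. Allowing tens of nanometres of slip is adequate only for short chains. From about 100 kg/mol upward, polystyrene levelling on this coating has a nearly constant slip length, b ≈ 300–350 nm, of the order of monomer size times monomers per entanglement strand. Multiply the apparent viscosity by 1 + 3b/h₀, where h₀ is the mid-step thickness. Here that is about four. Recheck with a bare silicon chip before entering any offset.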